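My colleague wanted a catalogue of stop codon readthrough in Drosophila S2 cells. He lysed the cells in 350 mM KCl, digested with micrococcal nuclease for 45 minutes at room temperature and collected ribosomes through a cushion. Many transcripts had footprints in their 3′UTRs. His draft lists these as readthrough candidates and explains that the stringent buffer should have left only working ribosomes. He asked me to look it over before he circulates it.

The argument from stringency does not hold, because his buffer probably enriched the signal he thought it would filter. Fragments from 3′UTRs resist salt yet succumb to nuclease sooner than coding footprints do. A gentle digest at 350 mM can leave them at as much as a fifth to a quarter of mRNA reads, whereas 100 mM salt or harder digestion leaves fewer. Slower enzyme action in salt is a plausible but unconfirmed explanation.

I recommended the following revisions.

First, he should pick conditions that suit readthrough. He needs reading frames, so high-salt micrococcal nuclease is a poor choice, and RNase I in lower salt is a better start. His present conditions, with 5 mM each of magnesium and calcium, suit retaining 3′UTR fragments.

Second, he should divide one lysate between 100 and 350 mM KCl and try several micrococcal nuclease doses in each. If equally digested samples agree, enzyme activity probably explains any salt difference. This check matters because the effect is known from one laboratory, and other groups' findings are mixed.

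Third, he should establish equal digestion from gradient traces, fragment sizes and the fraction of reads from 18S rRNA. RNase I cannot serve as an unbiased standard, as it favors short transcripts and can harm small subunits in high salt.

Fourth, he should divide 3′UTR reads by total mRNA reads. For each gene with at least 100 reads, he should set that fraction against the 3′UTR's fraction of transcript length, which can account for over half the variation.

Fifth, he should inspect coverage. Unusually short fragments that taper off and carry on through later stop codons count against readthrough.

Finally, he should affinity-purify tagged ribosomes, scan peaks for binding-protein motifs and spike in foreign RNA before digestion to reveal binding after lysis. Even ribosome-associated fragments could represent post-termination ribosomes or RNA stuck to ribosome surfaces.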